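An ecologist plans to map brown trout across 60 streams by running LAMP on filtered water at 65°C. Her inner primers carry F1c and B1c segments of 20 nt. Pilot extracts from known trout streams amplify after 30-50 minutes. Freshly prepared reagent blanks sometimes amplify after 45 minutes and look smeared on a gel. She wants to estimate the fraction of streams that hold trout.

**Can she estimate that fraction yet?**

No. Probable primer artifacts would inflate it, while an earlier cutoff would miss trout.

**What should she change first?**

She should shorten both F1c and B1c from their 5′ ends, testing pairs near 17, 15-16, 14 and 12 nt (Tm about 57 down to 40°C). Such stems often run cleaner or faster.

**Which pair should the survey use?**

The best length varies, so she should compare replicate positives and blanks over 90 minutes, select the fastest among the cleanest, and verify sensitivity in stream extracts.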